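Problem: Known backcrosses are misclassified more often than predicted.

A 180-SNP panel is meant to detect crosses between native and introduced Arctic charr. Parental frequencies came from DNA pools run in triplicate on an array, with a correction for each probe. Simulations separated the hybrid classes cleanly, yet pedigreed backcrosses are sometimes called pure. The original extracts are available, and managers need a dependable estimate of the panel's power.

The usual first response is to add replicates or simulate from held-out pools. Neither is sufficient, because residual error still raises Fst and rare shared alleles may still register as absent. Overstatement of roughly a tenth is plausible, but the evidence is narrow, so check locally.

Diagnosis: Retype the charr from several pools one by one, ideally excluding fish used for calibration. Holding the comparison population constant, subtract individual-based Fst from pool-based Fst, both genome-wide and for the panel. Note the real frequencies of any alleles the pools overlooked.

Remedy: Use those frequencies to set ε, or begin with 0.025. Substitute ε for 0 and 1 − ε for 1. In each pooled stock, resample every frequency f from Beta(kf, k(1 − f)), retaining the first result that is closer than f to the opposite stock's value. Begin at k = 200 and go lower until simulated parental panel Fst declines by at least the diagnosed gap. Then recompute power.

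Limits: The shifted frequencies are deliberately conservative and should not be published as estimates. Assess marker selection bias separately, using populations outside the discovery set.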